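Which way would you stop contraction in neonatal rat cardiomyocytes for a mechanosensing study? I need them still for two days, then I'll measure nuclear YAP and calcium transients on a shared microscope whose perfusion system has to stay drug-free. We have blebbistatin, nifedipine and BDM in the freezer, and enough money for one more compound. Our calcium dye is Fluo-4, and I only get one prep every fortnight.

I'd buy para-aminoblebbistatin. It inhibits myosin while largely sparing calcium cycling, without blebbistatin's fluorescence and blue-light toxicity. Nifedipine suppresses the transients, and BDM is too nonspecific.

1. Test 5, 10 and 20 µM on spare wells, going higher if needed. Use the lowest dose that stops movement, refreshing daily alongside matched DMSO controls.
2. Fix the YAP coverslips without washout, since YAP responds quickly to returning tension.
3. Load sister dishes with Fluo-4 and image in a warm, static, HEPES-buffered bath containing drug, bypassing the perfusion.
4. Include a 30-minute treatment to separate acute effects from two days of arrest.

Match plating densities, and remember that non-muscle myosin inhibition also affects YAP. If delivery misses your prep, ordinary blebbistatin kept dark will do for the YAP arm.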